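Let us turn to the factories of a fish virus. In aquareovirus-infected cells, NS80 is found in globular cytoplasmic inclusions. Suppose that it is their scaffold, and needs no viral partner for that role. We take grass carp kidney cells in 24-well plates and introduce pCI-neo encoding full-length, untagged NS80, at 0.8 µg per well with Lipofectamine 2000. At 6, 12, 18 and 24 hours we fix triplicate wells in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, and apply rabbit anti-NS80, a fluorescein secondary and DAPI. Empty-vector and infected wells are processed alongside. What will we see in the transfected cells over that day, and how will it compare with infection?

We expect NS80 to build inclusions by itself: roughly, a few small cytoplasmic puncta at 6–12 hours, growing and merging into larger globules by 18–24 hours. Empty-vector wells should show only background. Might these globules merely be misfolded protein? That would require NS80 to fold badly without the virus, yet we are expressing a full-length, untagged protein that needs no viral partner, in cells of its natural host, for only a day. Self-assembly is its normal job, so misfolding is an unlikely explanation. The transfected cells should therefore show globular inclusions closely resembling those in infection, although their timing and size may differ and they will make no virus.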